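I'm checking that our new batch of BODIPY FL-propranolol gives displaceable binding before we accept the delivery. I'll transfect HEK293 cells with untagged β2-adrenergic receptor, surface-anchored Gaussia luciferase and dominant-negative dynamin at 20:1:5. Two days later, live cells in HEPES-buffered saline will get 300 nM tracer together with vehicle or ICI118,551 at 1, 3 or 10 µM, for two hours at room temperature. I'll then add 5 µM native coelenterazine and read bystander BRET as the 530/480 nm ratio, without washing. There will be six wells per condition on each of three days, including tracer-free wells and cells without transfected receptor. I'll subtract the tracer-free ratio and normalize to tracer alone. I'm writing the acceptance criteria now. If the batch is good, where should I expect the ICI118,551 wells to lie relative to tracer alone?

ICI118,551 binds the β2 receptor with roughly nanomolar affinity, so your concentrations should compete well even against 300 nM tracer. If the tracer's dissociation constant were 3 nM, for example, about a tenth of its receptor binding would remain at 1 µM competitor and a hundredth at 10 µM. Adding both together for two hours limits concern about slow displacement, while room temperature and dominant-negative dynamin should keep receptors at the surface.

Does emptying the receptor remove the signal, though? With luciferase fused to a receptor, transfer strongly favours tracer bound to that receptor, which is why washing can be omitted with little background. Your luciferase is spread over the cell surface and reports any fluorophore within several nanometres. Tracer dissolved at 300 nM is too dilute to contribute much, but propranolol and BODIPY are both lipophilic, and their conjugate will accumulate in the very membrane that holds the donor. ICI118,551 will not compete away tracer dissolved in lipid.

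Subtracting the tracer-free ratio removes the luciferase's own emission at 530 nm, but leaves this membrane signal intact. Moreover, 300 nM probably saturates the receptor, whereas partitioning keeps rising with concentration, so the membrane's share could be large. If the two contributions were equal, perfect displacement would bring you only to 0.5. A requirement to approach zero could therefore reject a good batch.

Your cells without transfected receptor, given tracer and corrected in the same way, estimate that floor. Their endogenous receptors should contribute little, although differences in luciferase expression may keep the match from being exact.

I would expect all three ICI118,551 groups to lie close together, below tracer alone but well above zero, near the level of those control cells. I am fairly confident of that pattern, but cannot predict its height, which could exceed half the total. Accept the batch if the drop is reproducible on all three days and levels off near that measured floor, without demanding a fixed percentage displacement.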